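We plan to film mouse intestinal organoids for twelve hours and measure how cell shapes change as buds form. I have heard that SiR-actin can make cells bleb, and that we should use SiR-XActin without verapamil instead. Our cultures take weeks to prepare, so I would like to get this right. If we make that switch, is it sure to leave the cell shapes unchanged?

No, it is not sure to, although it is the right first choice. In live HeLa cells, SiR-actin causes blebbing and actin aggregates within six hours even at 100 nM, sooner with verapamil, and it slows migration at 500 nM. SiR-XActin largely avoids those effects there. Whether that advantage carries over to organoids is unsettled, so treat distortion as an open risk and include a comparison in your first movie.

1. Add 1 µM SiR-XActin to the medium, without verapamil, and give matching wells solvent alone.
2. Incubate for about two hours under normal culture conditions.
3. Image with excitation near 652 nm, without washing, and include the probe in any fresh medium.
4. Follow both sets by transmitted light for all twelve hours, comparing shape, movement and budding. Inspect the fluorescence for aggregates.

If the labelled organoids change, first try lowering the dose and illumination. The result you want is labelled organoids that behave like the solvent-only ones and show no aggregates. Once you see that, take your cell shape measurements from those SiR-XActin movies and keep the same settings for the series.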